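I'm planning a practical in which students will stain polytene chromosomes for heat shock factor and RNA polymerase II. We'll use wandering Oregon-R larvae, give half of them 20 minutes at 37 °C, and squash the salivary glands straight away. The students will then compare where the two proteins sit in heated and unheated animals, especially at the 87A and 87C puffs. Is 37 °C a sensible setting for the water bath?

Yes, 37 °C is the right setting for your class.

There is a salivary gland experiment in which that temperature is a poor choice. When late third instar hsp70-CycE; SuUR larvae are heated to start a synchronous S phase, a 37 °C shock makes the nuclei begin at scattered times, and they take roughly two to three hours to all label with EdU. For that job you would use 30 minutes at 35 °C, which has them all replicating 90 minutes after the pulse.

Your Oregon-R larvae carry no Cyclin E transgene, and you aren't timing replication. What your students will be looking at is the heat-shock response itself. A full shock brings heat shock factor and polymerase to the heat-shock loci while polymerase leaves many other sites, and that is the contrast you want them to see. Since the glands are fixed immediately, events during recovery don't enter into it.

Keep the bath at 37 °C, heat for your 20 minutes, and squash promptly alongside the unheated controls.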